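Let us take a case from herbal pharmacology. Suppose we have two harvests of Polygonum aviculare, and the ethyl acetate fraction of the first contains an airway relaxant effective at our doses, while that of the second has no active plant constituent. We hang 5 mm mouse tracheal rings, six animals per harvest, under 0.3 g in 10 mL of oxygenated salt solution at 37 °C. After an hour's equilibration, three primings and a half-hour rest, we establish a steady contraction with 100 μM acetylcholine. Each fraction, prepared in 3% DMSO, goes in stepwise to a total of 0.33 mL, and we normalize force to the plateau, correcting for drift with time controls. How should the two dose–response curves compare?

Time controls correct for spontaneous fading of the contraction, but treated rings also receive solvent and extra volume, and neither necessarily cancels in that correction.

DMSO can relax airway muscle, which could make an inactive fraction look active. Here, however, 0.33 mL of 3% DMSO ends up in 10.33 mL, giving just under 0.1% at the highest dose. Substantial relaxation generally requires roughly 1% or more, so the solvent should contribute little. It is also identical for both harvests at each step and could not create a difference between them.

The added volume dilutes the acetylcholine from 100 to about 97 μM. This lies near the top of its concentration–response curve, where such a small change barely alters force.

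The curves should therefore separate clearly. The first harvest should produce a dose-dependent fall in force below the acetylcholine plateau, while the second should remain approximately flat, near 100% of the plateau after drift correction. The depth and midpoint of the first curve depend on the relaxant's efficacy and concentration, and the second should yield no meaningful half-maximal dose.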